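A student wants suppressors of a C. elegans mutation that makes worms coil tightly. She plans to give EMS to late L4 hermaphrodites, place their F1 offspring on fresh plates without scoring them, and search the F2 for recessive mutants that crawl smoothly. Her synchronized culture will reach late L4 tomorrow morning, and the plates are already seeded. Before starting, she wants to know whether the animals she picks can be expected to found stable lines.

EMS mutants arise when a damaged base mispairs during replication, sometimes several divisions after exposure. Following late treatment, a mutation can thus become fixed in only some cells of an F1 embryo. If that F1 is chosen for a dominant phenotype, its body may carry a change that its germline lacks. This is the reason to treat at about L2 when picking F1 mutants.

Here, however, the animals are picked in the F2. Follow the possible fates of a mutation. If it is confined to the F1 soma, it enters no gamete and produces no F2 candidate. If it occupies the whole F1 germline in heterozygous form, half the sperm and half the eggs carry it, so 1/2 × 1/2 = 1/4 of the F2 are homozygous. If it occupies only part of the germline, homozygotes are rarer, but each still inherits the mutation at fertilization and carries it throughout its body.

Every homozygous suppressor she finds has therefore already passed through a germline. Mosaic F1s cannot supply false picks, and she should proceed as planned.

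1. Treat the late L4s tomorrow with the laboratory's usual EMS dose and precautions, then wash them and let them recover.
2. Distribute healthy parents among separate plates and let them lay.
3. Transfer F1s to fresh plates, recording their origin, and allow them to self-fertilize. Each F1 represents two mutagenized haploid genomes.
4. Search the F2 for smooth crawlers, expecting up to about a quarter of a carrier's brood.
5. Single several from each positive plate to allow for sterility, and keep one line per original parental plate to ensure independence.
6. Confirm the phenotype in the F3, then backcross to the starting strain.

A fully penetrant recessive suppressor should give uniformly smooth-moving offspring. There is no reason to discard her culture and start again with younger larvae.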